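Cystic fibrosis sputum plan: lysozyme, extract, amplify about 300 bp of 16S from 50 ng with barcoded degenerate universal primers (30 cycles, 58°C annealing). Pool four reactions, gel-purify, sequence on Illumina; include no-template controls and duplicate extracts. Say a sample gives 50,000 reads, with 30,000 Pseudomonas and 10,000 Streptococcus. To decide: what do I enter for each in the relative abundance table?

Let's start with the arithmetic: 30,000 out of 50,000 is 60%, and 10,000 is 20%. Then we can ask whether anything justifies entering different numbers.

Unequal amplification is one candidate. A small efficiency difference compounds over 30 cycles, and pooling four reactions smooths random variation without removing that bias. But standard degenerate 16S primers generally match both genera well, the product is short, and 58°C is an ordinary annealing temperature. To erase the threefold gap, Pseudomonas would need to amplify about 4% more per cycle throughout. That is possible in principle, but nothing here points to it, and its GC-rich template would, if anything, tend to be disadvantaged. A rare taxon lost through primer mismatch would barely change our denominator.

The other candidate is the step from cells to templates. Streptococci are harder to lyse than Pseudomonas, and lysozyme helps without guaranteeing complete recovery. Duplicate extracts would share any shortfall. Gene copy number also matters, though P. aeruginosa has four copies and streptococci typically have four to seven, so that shifts the ratio by less than twofold. These effects limit how literally we can read the figures as cell proportions, but they give us no defensible correction to a table of sequence proportions. If we later need cell proportions, a whole-cell mock community would measure the combined bias.

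So we enter Pseudomonas as 0.60, or 60%, and Streptococcus as 0.20, or 20%, with the remaining 20% divided among the other taxa. That assumes the 50,000 are the bacterial reads retained after quality filtering and that the controls show no meaningful contamination. We label the column as relative abundance of 16S reads and keep the raw counts alongside it.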